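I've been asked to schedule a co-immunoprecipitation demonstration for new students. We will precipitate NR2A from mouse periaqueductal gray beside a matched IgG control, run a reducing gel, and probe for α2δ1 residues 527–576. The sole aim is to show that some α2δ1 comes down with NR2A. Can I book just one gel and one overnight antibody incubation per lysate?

The obvious worry is nonspecific sticking, but the IgG lane will reveal that.

I pause longer over using one epitope on a heavily modified protein, because molecules with that site covered go uncounted. Proteins beneath a trypanosome's surface coat can vanish from staining after warm fixation, probably because the coat becomes sealed over them. This very antibody can miss α2δ1 bound to NR1 and NR2B, possibly owing to different sugars, so comparing partners requires N-terminal α2 and δ1 probes.

To mislead me, though, the effect needs a conclusion drawn from an absence or an amount. I'm only demonstrating presence with NR2A, the pool that this antibody does detect in this tissue. Some molecules may escape it, but that cannot make a band above IgG false.

I'll book one gel per lysate, load input, IgG and NR2A lanes, and use the internal antibody as planned.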